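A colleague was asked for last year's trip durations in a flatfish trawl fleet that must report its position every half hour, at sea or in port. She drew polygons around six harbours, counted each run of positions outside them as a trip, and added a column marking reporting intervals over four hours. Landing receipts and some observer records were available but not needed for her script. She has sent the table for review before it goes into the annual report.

First recover the port calls that left no position. Even under mandatory reporting, roughly one trip in eight can lack an in-port record at one end. A missed call merges trips and can more than double a duration, and her warning column repairs nothing. The revision should go as follows.

1. Tabulate gaps by location and remove positions implying over 14 knots. Polygons suffice for splitting only if gaps near ports are negligible.

2. Give every port, including any floating processor, a zone. Start at 10 nautical miles, shrink it where vessels fish or pass, and mark crossings as provisional boundaries.

3. For each gap, calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are distances to port before and after, and v is transit speed. Split when the vessel disappears inbound and reappears outbound with time for a stop. Tune thresholds per port on known trips, also using speed at exposed ports to distinguish stopping from passing.

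4. Match receipts by vessel, dates and fishing area to corroborate calls and identify missing ports. If reaching a listed port requires an impossible speed, use the port nearest the last position.

5. Extend both ends to the dock. For small zones, add distance divided by speed. For large zones, add mean dock-to-boundary times from gap-free tracks, by port and direction. Skipping this loses about an hour and a half per end with a 10-mile zone. Avoid gap midpoints, which can count dock time as sea time.

6. Drop trips of about four records or fewer, which usually reflect repeated boundary crossings.

Compare durations with observer records, allowing about an hour, and plot disagreements, since observers also make mistakes. Inspect unusually long trips, especially those with gaps over four hours. The gain over polygons alone is not directly established, so check both versions. Trips under about 200 minutes cannot be timed reliably.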